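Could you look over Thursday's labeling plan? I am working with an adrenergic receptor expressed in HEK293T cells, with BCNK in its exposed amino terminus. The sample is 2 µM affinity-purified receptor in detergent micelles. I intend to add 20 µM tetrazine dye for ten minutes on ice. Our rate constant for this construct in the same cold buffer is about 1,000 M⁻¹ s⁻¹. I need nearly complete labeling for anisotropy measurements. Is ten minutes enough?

Your receptor is purified and dispersed in detergent, so the solution calculation is the right one. The shortfall to watch for with BCNK occurs on intact, living cells, where labeling can slow after an early burst with only about a fifth of sites filled. Labs differ on that point, so measure the yield if you ever move to cells. It gives you no reason to change Thursday's plan.

First, estimate conversion with 1 − exp(−k[dye]t). Even when every receptor has reacted, 18 µM dye remains, so k[dye] is at least 0.018 s⁻¹. You should reach 99% of reactive sites in a little over four minutes.

Next, run the ten-minute incubation as proposed, shielded from light. Remove free dye by gel filtration, keeping the detergent above its critical micelle concentration. This cleanup matters because free dye would lower your anisotropy.

Finally, take your routine dye-to-protein absorbance ratio, correcting the 280 nm reading for the dye. Expect close to one dye per receptor, and proceed to your measurements.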